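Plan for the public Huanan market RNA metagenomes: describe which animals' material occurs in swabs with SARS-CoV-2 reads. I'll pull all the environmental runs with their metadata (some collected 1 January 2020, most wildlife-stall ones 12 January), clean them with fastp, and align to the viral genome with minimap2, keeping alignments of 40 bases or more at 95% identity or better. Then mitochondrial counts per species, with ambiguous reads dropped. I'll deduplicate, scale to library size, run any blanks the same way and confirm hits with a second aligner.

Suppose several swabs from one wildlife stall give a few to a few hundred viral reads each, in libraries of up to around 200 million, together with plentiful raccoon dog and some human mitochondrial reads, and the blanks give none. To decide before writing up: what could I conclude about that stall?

I'll begin with the surface itself, which collects material from animals, people, dust and wash water over an unknown period, and exposes it to drying and nucleases. Could the wait until 12 January have destroyed the viral RNA? To defeat my aim, decay would have to leave nothing identifiable, yet I have reads in several swabs, and short fragments can outlast infectious virus. Decay may well have lowered the counts, so it weakens negatives and comparisons between dates, but it doesn't explain away positives.

Next come the swab, preservative, extraction and library reagents. These can add human material or carry over viral sequence, and any host depletion would distort species proportions. Contamination would have to reach several swabs from this stall while missing the blanks. That is conceivable for a library with two reads, especially if the blanks came from another batch, but much less so for hundreds of distinct fragments. Kits are also an implausible source of plentiful raccoon dog RNA. I can therefore trust its presence more than its ratio to human reads.

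Finally, my alignment filter could admit something unintended. The viral reference ends in a poly(A) stretch, which could attract a few low-complexity reads in libraries this deep, and a second aligner might agree. That would matter only if the hits piled up there. Masking the tail and looking at read positions settles it, since 40 bases of complex sequence at 95% identity will essentially never match by chance.

With reads spread along the genome, I could conclude that SARS-CoV-2 RNA and raccoon dog material, along with some human material, were present together on that stall's sampled surfaces. That is the description I set out to make, and it stands. It is compatible with infected raccoon dogs, but it doesn't establish which host shed the virus, whether the materials arrived together, or where the outbreak began.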